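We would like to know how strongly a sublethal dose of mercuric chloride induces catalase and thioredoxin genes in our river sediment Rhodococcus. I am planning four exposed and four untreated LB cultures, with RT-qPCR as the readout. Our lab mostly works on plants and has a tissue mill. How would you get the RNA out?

Most people would load the mill with steel beads, since these cells have a tough mycolic acid envelope. Yet beating Rhodococcus with 1–3 mm steel beads rarely produces RNA with visible ribosomal bands, and you could lose most of your samples.

Instead, suspend roughly 10 mg of wet cells in 100 µL of lysozyme at 40 mg/mL, hold at 37 °C for an hour, and extract on RNA Solo silica columns. Recovery this way is reliable, including from cultures containing mercuric chloride, and usually requires no SDS. Keep the column, because lysozyme paired with TRIzol LS does not work for every strain. Collect the spent medium as mercury waste.

Inspect all eight extracts on a gel. The 23S:16S ratio should be about 1.5, and anything under 1 may be degraded. Use DNase and controls without reverse transcriptase. Whether stress transcripts shift during the digestion is unknown, so describe that hour when reporting fold changes.

Leave the mill aside and process exposed and untreated pellets together with lysozyme and RNA Solo.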